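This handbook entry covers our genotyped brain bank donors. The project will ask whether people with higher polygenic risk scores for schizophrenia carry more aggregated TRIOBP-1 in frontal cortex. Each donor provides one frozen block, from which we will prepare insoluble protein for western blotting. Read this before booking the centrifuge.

1. Use stringent washes. In some cortex material, mild pellets show less TRIOBP-1 in schizophrenia, although stringent pellets are positive far more often. A mild preparation could therefore invert a genetic association.
2. Pilot the procedure on tissue with aggregated DISC1. Require DISC1 to remain and actin to disappear, because TRIOBP-1 normally binds actin.
3. Remove soluble protein with two 0.5% Triton X-100 extractions (20,000 × g, 20 minutes). Stay at 0–4 °C in 50 mM HEPES pH 7.5, and spin subsequently at 130,000 × g for 45 minutes.
4. Wash twice in 1.6 M sucrose with 0.5% Triton. To digest DNA, rotate for 16 hours with 40 units/mL DNase I in 1 M NaCl, 20 mM MgCl2, 30 mM CaCl2 and protease inhibitors.
5. Wash once without enzyme and twice in 0.5% sarkosyl, so that surviving TRIOBP-1 is probably aggregate. Dissolve in buffered 8 M urea and 1% SDS.
6. Blot beside homogenate. Since bands can be faint, score presence blind to genotype, and use that call as the outcome against risk score.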